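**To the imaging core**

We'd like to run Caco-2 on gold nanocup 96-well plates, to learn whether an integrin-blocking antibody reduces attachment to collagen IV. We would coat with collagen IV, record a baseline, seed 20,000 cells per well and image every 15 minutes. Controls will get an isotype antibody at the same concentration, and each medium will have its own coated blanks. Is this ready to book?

**Reply**

Antibody in the medium could shift the refractive index, but your matched blanks cover that.

Your sensor sees only material very near the gold, so weak adhesion means weak signal. When the aim is simply to follow coverage, that can make collagen IV a poorer choice than a 100 µg/mL polyethyleneimine coat, which attracts cells by charge. Labs disagree on that gain, so check it if you ever run a coverage assay.

Here, however, adhesion to collagen is the very thing being measured. A coating that held cells by charge would answer a different question, and a fall in signal from weaker attachment is the effect you are looking for. Keep the collagen IV, and keep 20,000 cells, since 10,000 can give a sparse signal. Go ahead and book the run as written.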